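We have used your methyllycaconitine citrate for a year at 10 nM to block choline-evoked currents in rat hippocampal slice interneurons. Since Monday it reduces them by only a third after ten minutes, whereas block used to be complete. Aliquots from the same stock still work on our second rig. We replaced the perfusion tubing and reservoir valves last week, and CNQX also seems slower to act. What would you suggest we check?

Check the new perfusion system first. The stock works on your second rig and CNQX has slowed too, so the drugs are most likely reaching the slice late or diluted. At 10 nM, MLA already takes several minutes to equilibrate, which makes it sensitive to any delay.

The likeliest cause is lower flow or more dead volume. Collect the outflow for a minute and compare it with the good rig, aiming for your previous rate, typically 2 to 3 mL/min. Look for wider or longer tubing, trapped air, a partly opening valve or a higher bath level. Shorten the line and prime it with drug up to the manifold.

Next is a leaking or misconnected valve that lets plain ACSF dilute the drug. With everything closed, nothing should drip, and with only the drug line open, the other reservoir levels should stay still. If clamping the ACSF line restores block, reseat or replace that valve.

The third possibility is adsorption to the new plastic, which matters more at nanomolar concentrations, especially if you changed to silicone or PVC. Return to the original material or use PTFE, keeping soft sections short.

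To separate these quickly, run dye from the drug reservoir on both rigs without a slice, timing its arrival and comparing bath and reservoir absorbance. Late arrival at full strength means flow or dead volume, while a weak plateau means dilution. If both look normal, collect MLA solution through the suspect line and test it on the good rig. Weak block there points to loss in the tubing.

To keep recording meanwhile, bypass the valves with a short line from a single reservoir and allow 15 to 20 minutes, applying choline at your usual interval until the response plateaus. I'd stay at 10 nM, since raising it would hide a fault affecting your other drugs too. Flag any pharmacology recorded since the change, and note the dye exchange time once it's fixed as a benchmark for future replumbing.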